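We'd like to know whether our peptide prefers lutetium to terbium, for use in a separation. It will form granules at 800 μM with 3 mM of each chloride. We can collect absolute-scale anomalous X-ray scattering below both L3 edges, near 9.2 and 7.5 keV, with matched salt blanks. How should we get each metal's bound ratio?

Many would fear excessive absorption, but both your edges lie above the roughly 7 keV region where that becomes prohibitive.

I'd look harder at using an element's total to represent one chemical state. Anything else contributing to a total gets added to the thing you named it after. Weighing the calcium precipitate from a mild seaweed extract overstates alginate for this reason, since other polysaccharides settle with it.

Your granules probably hold both metals as accumulated salt, beyond what the blanks remove. A homogeneous-sphere fit calls all of it bound and can be about tenfold high. If the salt accumulates indiscriminately, it could also hide a real preference.

Build the sphere from peptide–lanthanide complex, a separate lanthanide chloride phase and water. At each edge, use about 20 energies and fit the nonresonant, cross and resonant terms jointly. Calculate selectivity from the peptide phase's ratios only. Those may be loosely constrained, so also pellet, wash and redisperse the granules, measuring both metals by ICP-OES and peptide by ultraviolet absorbance. Use those values if widely different ratios fit equally well.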